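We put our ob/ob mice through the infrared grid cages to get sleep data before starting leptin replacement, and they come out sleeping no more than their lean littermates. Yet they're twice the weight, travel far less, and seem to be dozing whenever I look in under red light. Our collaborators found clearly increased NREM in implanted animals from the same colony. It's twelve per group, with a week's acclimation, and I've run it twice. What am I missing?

Most likely the grid is missing real sleep. Beam scoring works in lean mice but can erase the extra sleep of diet-induced obese ones, and the same probably applies to your ob/ob mice. I'd trust your collaborators' EEG. The cause is uncertain, but two possibilities are quick to check.

1. Breathing or small shifts may be tripping a beam. A large body resting at a beam's edge could break it repeatedly, resetting the usual 40-second immobility timer. Look for repeated counts on one beam, with no change of position, during daytime rest. Rescore both groups using only ambulatory counts, or ignoring repeats on the same beam. A difference would be only a clue, since this can mistake grooming and eating for sleep.

2. Their sleep may be too fragmented for the rule. Ob/ob mice have more arousals and shorter bouts, so ask your collaborators how much NREM falls in bouts under 40 seconds. Cutoffs of 20, 30 or 50 seconds can fail too, so the same null at each is no reassurance.

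To see what trips the beams, film three or four mice per genotype under infrared for a few hours in each phase, synchronized with the counts. To measure sleep, arrange EEG/EMG with your collaborators, and report the grid data as locomotor activity. Any revised rule, beam height or video immobility scoring needs validating against simultaneous EEG in both genotypes and phases, using mice you didn't tune it on.

Sort this out before starting leptin, and use EEG afterward too, because a size-dependent error would shrink as the mice lose weight and could hide or mimic a treatment effect. Sleep and activity can also shift separately while weight is changing.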